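A marker earns the description "specific" in a limited survey, and may select something else wherever that survey did not reach.

The G42 mouse line labels fast-firing inhibitory neurons in the neocortex. In piriform cortex, which processes smell, it labels slower cells, so borrowed expectations exaggerate both their firing rate and the current needed to excite them.

Likewise, the protein MPP8 is used to locate the gene-silencing complex HUSH on DNA. Because it also binds with other partners, its signal can rise where HUSH is being lost. In both cases, only an independent identifier reveals what has been marked.

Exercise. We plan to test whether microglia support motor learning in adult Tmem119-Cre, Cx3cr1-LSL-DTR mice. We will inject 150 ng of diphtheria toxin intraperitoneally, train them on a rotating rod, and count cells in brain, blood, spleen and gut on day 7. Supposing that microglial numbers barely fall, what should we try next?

Solution. Two genes with reputations earned in the brain are being trusted throughout the body. Like G42 in a new region, they may select different cells, and like MPP8, they may lend those cells the target's name. Simply raising the dose could produce a deficit wrongly assigned to microglia. Since these markers kill, relabelling cells afterwards cannot repair the experiment.

Lung interstitial macrophages express both genes. They are depleted by 50 ng, roughly a tenth of the dose shown to reduce microglia, and recover by day 7.

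Next, choose tissues from body-wide expression data, always including lung. Test 0, 50, 150 and 500 ng, with toxin-treated littermates lacking the receptor. Harvest on days 1, 3 and 7, counting interstitial and alveolar macrophages separately. If no dose affects microglia alone, also train a low-dose group with confirmed lung depletion and intact microglia.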